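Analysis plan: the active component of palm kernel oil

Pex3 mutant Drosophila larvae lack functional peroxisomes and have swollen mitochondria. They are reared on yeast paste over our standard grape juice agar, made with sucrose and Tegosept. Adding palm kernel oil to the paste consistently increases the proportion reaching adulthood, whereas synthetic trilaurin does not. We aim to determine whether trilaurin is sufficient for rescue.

The agar under the paste contains Tegosept (nipagin), which can stress already damaged mitochondria. Although every group shares this exposure, it may combine with mild toxicity from the synthetic fat and conceal rescue. Further replicates on that agar would repeat the error. This mechanism is unproven, and evidence of masking is limited to one mutant, so we will test for it before reformulating.

Design. Mutants and healthy controls will receive plain paste, trilaurin or oil, on agar with and without Tegosept. Dose and delivery will stay fixed. Each condition will begin with five fresh plates of 25 first-instar larvae, with more if variability requires. Microbial growth will be recorded.

Estimation. Benefit is supplemented minus unsupplemented survival on the same agar. Masking is benefit without Tegosept minus benefit with it. Confidence intervals will treat plates as replicates.

Interpretation. If trilaurin beats plain paste on Tegosept-free agar, we will report sufficiency under those conditions and compare it with the oil. Equal improvement across diets will indicate general preservative toxicity. Reduced survival in supplemented healthy larvae will suggest adverse effects. Continued failure will prompt checks of purity, dose, uptake and combinations.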